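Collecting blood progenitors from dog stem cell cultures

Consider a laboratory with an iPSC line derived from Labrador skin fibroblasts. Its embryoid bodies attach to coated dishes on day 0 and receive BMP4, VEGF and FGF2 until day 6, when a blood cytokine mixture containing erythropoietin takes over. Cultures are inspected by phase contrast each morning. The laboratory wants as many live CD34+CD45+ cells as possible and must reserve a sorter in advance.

The customary approach is to give the cytokines several days and collect plentiful floating cells near day 12, but by then the target population has probably disappeared. In this system, double-positive cells arise on days 6–7, alongside the first round cells, and can be lost by day 9. The later abundance is largely erythroid.

Reserve day 7, counted from plating. Better still, start cultures on three consecutive days so that they are 6, 7 and 8 days old at the booking. As a precaution, save floating cells when changing the medium, and combine them with the gently dissociated attached layer at harvest. Gate on live singlets carrying both markers. If numbers are low, increase the number of dishes, since extending the culture loses progenitors.

The evidence for this window is narrow, apparently a single line under one protocol. Check your own by staining every day from day 5 to day 9 and multiplying each viable count by its double-positive fraction. Report the product as primitive-like progenitors, since surface staining cannot demonstrate definitive stem cells.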